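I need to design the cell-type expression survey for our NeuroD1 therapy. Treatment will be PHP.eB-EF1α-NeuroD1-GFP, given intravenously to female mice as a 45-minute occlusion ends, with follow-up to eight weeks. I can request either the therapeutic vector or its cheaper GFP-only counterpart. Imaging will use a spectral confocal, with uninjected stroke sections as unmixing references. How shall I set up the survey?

Infarct autofluorescence is the obvious nuisance, but unmixing against those sections should deal with it. What I need to think about is whether I can swap out the working gene and still be surveying the same thing. If a gene can affect the cells that control its access to an organ, the pattern seen without it may belong only to the substitute.

This capsid passes through endothelium, and stroke makes plain GFP label infarct vessels for about two months. NeuroD1-GFP mostly labels neurons. I can't explain that, and the size is only loosely known, but the cheaper vector could inflate my day-7 endothelial share some fiftyfold. I would be describing lasting, heavy vascular labeling that our therapy doesn't produce.

I will therefore request the therapeutic vector and survey it in stroke mice at the treatment dose and time, since a shared capsid and promoter won't make the reporter representative. GFP-only mice, injured and healthy, will serve as comparisons. I'll collect on days 3, 7 and 56, so as to catch brief endothelial and astrocytic expression. Sections will get GFP and NeuroD1 staining with vascular, neuronal and glial markers, scored separately in the core, its border and the opposite hemisphere.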